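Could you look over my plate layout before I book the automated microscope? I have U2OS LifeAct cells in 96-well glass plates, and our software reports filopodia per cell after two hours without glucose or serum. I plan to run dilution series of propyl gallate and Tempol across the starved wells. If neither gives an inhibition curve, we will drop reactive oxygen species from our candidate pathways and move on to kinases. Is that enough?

Add starved wells containing 60 µg/mL catalase, and base your decision on those. Both of your compounds could convert superoxide into H₂O₂, the likely signal, so their agreement would not rule out oxidants. Propyl gallate at 20 µM actually raises filopodia numbers in starved U2OS cells. The dismutase explanation is inferred, and Tempol is only suspected of behaving similarly, so let your curve fits run in either direction.

On every plate, include fed and starved controls, heat-inactivated catalase, and fed wells given 0.2 mM H₂O₂ for two hours. Put propyl gallate into fed wells, starved wells and starved wells with catalase, all at matched ethanol. Export number and length separately, since number can change alone.

Average the wells within each independent run, then compute (starved − starved with catalase) / (starved − fed). Substantial inhibition, together with induction by peroxide, supports extracellular H₂O₂ as the mediator. A propyl gallate increase that vanishes with catalase adds support. If catalase does nothing, keep intracellular oxidants among your candidates, because the enzyme cannot reach them.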